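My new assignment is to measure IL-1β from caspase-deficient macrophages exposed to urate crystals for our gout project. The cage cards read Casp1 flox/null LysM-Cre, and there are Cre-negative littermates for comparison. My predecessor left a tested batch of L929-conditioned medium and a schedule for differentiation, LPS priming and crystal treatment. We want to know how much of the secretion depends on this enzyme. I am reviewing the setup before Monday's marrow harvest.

The customary pairing of a null allele with a floxed one has a weakness: if progenitors need the gene, quick deletion may leave only unrecombined survivors. That is the worry for caspase-8, where I would try flox/flox LysM-Cre marrow with recombinant M-CSF at 100 ng/mL and check the outcome, given its uneven record across labs. But my cards say Casp1, and macrophages develop normally without caspase-1. Losing it early costs them nothing. Monday's harvest goes ahead with these donors and the L929 batch, followed by the ordinary PCR and blot for deletion.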